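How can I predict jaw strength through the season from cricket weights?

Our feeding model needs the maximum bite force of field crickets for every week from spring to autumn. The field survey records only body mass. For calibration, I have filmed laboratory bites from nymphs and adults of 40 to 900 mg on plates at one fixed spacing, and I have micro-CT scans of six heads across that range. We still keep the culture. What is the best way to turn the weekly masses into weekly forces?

Most people would fit force against mass and plug in the survey weights, perhaps after using one force-angle curve to compensate the nymphs for their wider gape. That can distort your whole seasonal trend. The angle of greatest force may change during growth, leaving wide-open nymphs nearer their optimum than adults. A common curve would then inflate spring forces relative to autumn ones.

Repair the calibration before predicting anything.

1. Record more bites at several spacings per size class, aiming for at least eight crickets within about 25% of each scanned animal's mass. Two camera views will locate the hinge axis, contact point and opening angle θ.

2. Standardise each reading as force × (contact out-lever/tip out-lever)/cos α, where α is the angle between bite and sensor axis. Measure levers perpendicular to the hinge, and account for sensor leverage.

3. For every scan, build F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Fibre length L, pennation φ and in-lever Li come from digitally swinging the mandible. V is muscle volume, Lo the out-lever and Lopt the optimal fibre length. Use peak stress σ and shape β from crickets or near relatives.

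4. Fit the angle where L = Lopt by nonlinear least squares, one class at a time, and regress it on mass. This is the decisive step, because it tells you whether sharing an optimum is defensible.

5. Rescale each curve to a maximum of one, giving f. Fit log(standardised force/f) = a + b log mass.

6. Predict a force for each surveyed cricket, then summarise by week, carrying the calibration uncertainty along.

Confirm that scatter drops, residuals lose their dependence on angle, and the trend in optimum persists without poorly sampled classes. Support for such shifts is limited to one ant species and assumes maximal effort, negligible passive force and size-independent σ and β. For an independent check, measure a few small and large crickets across their full gape range.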